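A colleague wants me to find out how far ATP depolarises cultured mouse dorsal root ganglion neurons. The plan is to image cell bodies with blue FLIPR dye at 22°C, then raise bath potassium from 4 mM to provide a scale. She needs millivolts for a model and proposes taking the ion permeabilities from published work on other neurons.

I don't want her model resting on those permeabilities. In some HEK cultures, a Goldman-Hodgkin-Katz scale built that way recovers only half to two thirds of the voltage change. My own view is that it understates how thoroughly K⁺ controls the potential above 10 mM.

I'll try Nernst, using 16, 32, 64 and 120 mM K⁺ in place of Na⁺, with dye and quencher unchanged. Each plateau gets about 30 seconds, background subtraction and division by baseline to give F/F0. Regressing ln(F/F0) on ln(K/4), with an intercept, yields the apparent charge |z| as the slope. An ATP response is then 25.4 ln(F/F0)/|z| millivolts.

Cultures of these neurons give slopes around 0.6–0.7, close to the clamp value, though I am leaning on HEK cells for the electrical backing. Each dissection needs its own fit. At 1 or above I would suspect my millivolts were too small, and far below 0.6 I would worry they were at least double the truth.

She gets numbers from straight fits near 0.6–0.7, and anything else gets an electrode first.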